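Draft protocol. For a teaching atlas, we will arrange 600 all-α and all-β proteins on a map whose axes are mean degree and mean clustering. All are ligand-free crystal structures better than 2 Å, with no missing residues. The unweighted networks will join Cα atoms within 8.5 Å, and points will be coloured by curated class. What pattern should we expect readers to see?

Comments. Gaps in the models would be the obvious concern, but your chains are complete.

More consequential is that a continuous measurement is reduced to yes or no at a single value. If that value takes in much more than the range over which two groups differ, connections common to both can swamp the informative ones. A plot then reflects the rule for drawing connections as much as the objects themselves.

Here the informative connections are probably those between helical residues two and three positions apart, which close triangles at short range. By 8.5 Å, sheets have triangles too. Expect heavily intermingled colours, from which readers would wrongly learn that network averages cannot tell a helical protein from a sheet protein.

They can, and the cutoff is chiefly what hides it. Separation emerges below about 6 Å and is good near 5.5 Å. Tighter is not always better, because at 5.0 Å little beyond the backbone remains and the classes swap positions. Revise the protocol as follows.

1. Calculate both averages from 5.0 to 8.5 Å, with closely spaced values between 5 and 6 Å, retaining sequence neighbours.
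2. Choose the cutoff by logistic regression on a training subset.
3. Confirm each class's accuracy on families excluded from training.
4. Draw the atlas at that cutoff, and give the working range in its caption.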